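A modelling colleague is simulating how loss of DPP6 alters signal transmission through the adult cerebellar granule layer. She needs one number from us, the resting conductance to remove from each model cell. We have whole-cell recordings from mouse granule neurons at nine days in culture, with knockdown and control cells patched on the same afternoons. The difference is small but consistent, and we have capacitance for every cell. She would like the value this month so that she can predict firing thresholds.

Work back from her prediction. In a simple passive cell, threshold current is roughly G × (Vthreshold − Vrest). Removing too little potassium leak leaves G too high and rest too negative, so the model understates the gain in excitability.

Your recordings supply D(t) = Gcontrol(t) − Gknockdown(t) at culture age t. Subtraction cancels shared drift, but D contains only the DPP6-dependent conductance lost by that age. At day 9 the neurons are still changing, and D is much smaller than after they stabilise at about two weeks. Dividing by capacitance cannot add what is absent.

No conversion factor is known. The evidence is qualitative and does not separate maturation from longer hairpin exposure, so measure again:

1. Maintain new cultures until days 14–18 from plating.
2. Verify that controls fire repetitively and show no daily trend in resting potential or input resistance.
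3. Interleave the groups, obtaining G = ΔI/ΔV from small steps near rest.
4. Send her the new D with its uncertainty, labelled as a mature-culture estimate, and test her predictions against measured threshold currents.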